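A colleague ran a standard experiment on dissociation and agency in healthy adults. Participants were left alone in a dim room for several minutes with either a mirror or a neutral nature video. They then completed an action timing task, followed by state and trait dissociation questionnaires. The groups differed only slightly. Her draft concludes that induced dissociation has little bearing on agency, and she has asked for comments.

The controls sat alone in dim light, passively watching a video. That is itself a mild induction: it tends to raise absorption at every trait level, and depersonalization/derealization (DPDR) in average and high dissociators. The draft probably compares a stronger induction with a weaker one. As a very rough guide, this could halve the apparent timing effect. Without baseline ratings, she cannot show that her controls stayed unchanged, so the conclusion should wait.

I recommend repeating the experiment as follows.

1. Above all, occupy the controls with a neutral factual article, such as popular art history, in the same room and light for the same time. Say, "Please read this article until I ask you to stop." Video can remain as an additional condition.
2. Move the trait questionnaire to a separate day, beyond the induction's influence.
3. Record DPDR and absorption separately at baseline, after induction and after the task. Run a short task without delay, as the state sometimes wears off within about ten minutes.
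4. For average and high dissociators, predict more DPDR after mirror and video, little change after reading, and more absorption after all three. Low dissociators may report no DPDR shift. There is no need to warn of facial illusions.
5. Analyze state scores by condition × time × trait, allowing for repeated measures. Compare reading with both inductions together, then video with mirror.
6. Examine the control's own change at low, average and high trait levels. Rising DPDR there would make a null difference inconclusive.
7. Pair the timing task with an agency questionnaire. High dissociators can report diminished agency even after reading, while timing effects need not track trait scores.

The evidence for reading and for the timing effect is modest and comes from students in one laboratory, which makes step 6 essential. It does not cover patients or videos with active tasks.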